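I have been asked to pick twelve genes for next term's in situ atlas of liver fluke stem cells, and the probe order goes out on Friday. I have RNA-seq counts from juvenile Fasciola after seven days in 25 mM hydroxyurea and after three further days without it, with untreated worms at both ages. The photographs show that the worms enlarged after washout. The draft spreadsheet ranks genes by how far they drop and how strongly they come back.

That ranking could spend our budget on general growth and stress genes. After this regimen, worms enlarge while EdU-positive nuclei stay scarce, so neoblast transcripts should remain low. I will divide each treated value by its age-matched control and choose genes that fall with nanos and argonaute and stay down with them. Because the evidence for failed recovery is thin, I will check those markers first and request a 24-hour EdU pulse after washout. Rebound earns a gene a probe only under a regimen where labelling demonstrably returns.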